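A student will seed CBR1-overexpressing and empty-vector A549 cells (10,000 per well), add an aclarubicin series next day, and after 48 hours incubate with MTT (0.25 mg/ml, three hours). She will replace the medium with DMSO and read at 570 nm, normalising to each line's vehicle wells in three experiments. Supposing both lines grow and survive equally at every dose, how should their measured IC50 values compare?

The two IC50 values should be the same within experimental error, with a ratio close to one across the three experiments.

MTT measures the ability of living cells to reduce a tetrazolium salt to purple formazan. The absorbance therefore depends on both the number of viable cells and the reducing activity of each cell. If the lines grow and survive equally at every dose, their cell numbers match, and only a difference in signal per cell could separate the curves.

Since CBR1 is an NADPH-dependent reductase, it is reasonable to wonder whether overexpressing it changes that signal. However, each line is normalised to its own vehicle wells, so any constant difference cancels. Suppose, for illustration, that the overexpressing cells made 20% more formazan each. Their vehicle wells might read 1.2 against 1.0 for the controls, and at a dose that halved cell number the readings would be 0.6 and 0.5. Both come out at 50%. To shift the IC50, CBR1 would have to change formazan production per surviving cell in a way that varied with dose. MTT reduction draws on many cellular enzymes and on the general supply of reducing equivalents, and nothing here gives reason to expect a sizeable effect of that kind.

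The drug's own colour should not separate the lines either. Aclarubicin is yellow and absorbs little at 570 nm, and the medium is removed before the formazan is dissolved. Any general effect of the drug on metabolism, or crowding in the vehicle wells, would be shared by both lines, so it could move the absolute IC50 while leaving the comparison intact.

She should see overlapping normalised dose-response curves, correctly indicating that CBR1 overexpression does not alter aclarubicin sensitivity under these conditions.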